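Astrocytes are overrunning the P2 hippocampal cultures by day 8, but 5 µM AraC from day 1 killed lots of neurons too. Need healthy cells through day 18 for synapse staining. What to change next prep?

Add less AraC, later: I'd use 1 µM on day 3 or 4. At 5 µM it is directly toxic to young neurons, and starting on day 1 also removes the astrocytes that support survival and synapse formation.

Plate around 30,000 to 50,000 cells per cm² on poly-D-lysine. If you plate in serum, switch to serum-free Neurobasal-A with B-27 and GlutaMAX after two to four hours, since serum drives glial growth. Add AraC without a full medium change, then dilute it with a half change 48 to 72 hours later. After that, replace a third to half once or twice weekly.

Split the next prep between 0, 0.5, 1 and 2 µM, and compare MAP2 and GFAP staining on days 8 and 18.

- If glia still take over, use 2 µM from day 2 or 3.
- If neurons die even at low doses, try 10 µM FUdR with 10 µM uridine, which is often gentler.
- If untreated neurons also struggle, use gentler papain digestion and trituration, and P0 or P1 pups if possible.

Choose the lowest dose that leaves dendrites easy to image, since a quiet astrocyte layer will help your synapses. Fill spare wells with sterile water to limit evaporation over the 18 days.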